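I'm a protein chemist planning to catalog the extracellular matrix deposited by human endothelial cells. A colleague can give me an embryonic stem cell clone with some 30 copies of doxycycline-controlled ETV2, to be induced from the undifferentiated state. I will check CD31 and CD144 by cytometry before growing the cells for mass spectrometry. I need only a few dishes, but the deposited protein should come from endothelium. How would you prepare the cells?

Most people would start by adding doxycycline to a nourishing medium such as mTeSR or LaSR. In a clone like yours, those leave more nonendothelial cells than bare DMEM/F12 does, and in LaSR they can be the majority. Their matrix would end up in your catalog. Even supplementing DMEM/F12 with insulin alone makes the culture less pure.

This doesn't come out alike in every laboratory, so spend one plate confirming it. Seed Matrigel-coated wells equally, at 100,000–300,000 cells/cm², to approach confluence overnight. Give 1 µg/mL doxycycline for three days in bare DMEM/F12, the same with insulin, or your colleague's regular medium. Then determine the share of cells carrying both markers and how many you get per starting cell.

Expect to lose cells along the way. Regrow them from day 3 on collagen IV in hECSR (human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2), keeping a coated, cell-free dish as your protein blank.

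Choose bare DMEM/F12 if it proves purer and covers your few dishes. If it doesn't, follow your colleague's recipe.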